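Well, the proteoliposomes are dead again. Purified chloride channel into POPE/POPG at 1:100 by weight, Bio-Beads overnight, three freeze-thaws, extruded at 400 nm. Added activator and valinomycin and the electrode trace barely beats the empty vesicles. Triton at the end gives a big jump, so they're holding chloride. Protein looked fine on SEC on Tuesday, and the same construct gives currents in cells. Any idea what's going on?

My best bet is that few vesicles contain an active channel. The Triton jump shows they're sealed, but says nothing about incorporation. Float some through a sucrose gradient and run a gel, alongside samples from before and after extrusion.

1. If protein is missing or stays at the bottom, it probably aggregated during detergent removal. Fully solubilise the lipid in about 35 mM CHAPS, add fresh protein, and remove detergent gradually with three or four Bio-Bead additions. If it disappears at extrusion, sonicate briefly instead.

2. If it floats, suspect a missing lipid or activation requirement that cells supply. For a eukaryotic channel, try a POPC-based mix with 20% cholesterol, plus PIP2 or phosphorylation if relevant. Add activator before the freeze-thaws so it reaches both orientations.

3. The assay could be hiding flux. At 1:100, channels open during buffer exchange can dump chloride early if there's any counterion leak, leaving only empty vesicles loaded. A smaller Triton jump than in lipid-matched empties suggests this, so try 1:1,000 and exchange just before recording. Use fresh valinomycin, with about 300 mM KCl inside and 1 mM chloride outside.

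Run a known active protein such as CLC-ec1 alongside next time. If that works and yours incorporates but stays silent, repurify in a milder detergent with lipid present.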